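A number meant to capture one property often depends on another, and so can manufacture differences between groups.

Take the proteasome, a cellular shredder that occasionally splices its scraps together. Spliced products make up more of the variety from short protein fragments than from long ones, probably because ends favour splicing. Length alters the apparent taste for splicing.

Or take yeast, whose wait before committing to division is often judged by the volume gained meanwhile. Slow growers gain less in the same number of minutes, and so appear to have lost a brake that is working perfectly well.

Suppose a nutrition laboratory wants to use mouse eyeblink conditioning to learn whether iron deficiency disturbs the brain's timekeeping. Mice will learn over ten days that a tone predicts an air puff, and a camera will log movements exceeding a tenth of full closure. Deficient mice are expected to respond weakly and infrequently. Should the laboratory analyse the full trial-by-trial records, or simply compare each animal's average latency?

Again the groups differ in a second quantity, this time responsiveness, and the fewer true events a sample holds, the more its average reflects accidents. Weak learning is to blink latency what shortness is to splicing, or slow growth to volume gain. Small random lid movements pass the threshold and loom larger among a poor learner's detections. They usually tug onset and peak times toward the middle of the period searched, so the diet could be wrongly blamed for bad timekeeping.

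The full records are the better choice, because they keep each blink's size attached to its time. Plot one against the other, checking that the diets overlap in size. Then make each trial's amplitude a term in the main onset and peak models, accounting for session and mouse. Publish the estimates before and after adjustment, with response frequency and size as separate results.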